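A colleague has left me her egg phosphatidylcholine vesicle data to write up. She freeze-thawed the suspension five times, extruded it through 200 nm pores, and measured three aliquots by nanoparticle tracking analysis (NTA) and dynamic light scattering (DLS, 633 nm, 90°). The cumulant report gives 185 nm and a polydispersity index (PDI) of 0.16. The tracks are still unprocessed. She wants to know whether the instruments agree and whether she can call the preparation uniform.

A rushed write-up could wrongly call these vesicles monodisperse. If I converted NTA to intensity weighting with the thin-shell factor, I'd expect a relative variance roughly 40% below her PDI, slipping just under the customary 0.1 cutoff, with little gain in agreement between means. The likely cause is that, with her optics, the factor peaks near 225 nm and vanishes near 350 nm, muting both tails.

So I'll stay with number weighting. I'll fit the tracks by iterative maximum likelihood from a flat start, stopping once chi-squared between observed and predicted mean squared displacement histograms changes by under 1%. Sizing tracks individually would probably exaggerate the spread.

Dividing bin counts by their total gives pᵢ at each diameter dᵢ. Then m = Σpᵢdᵢ goes beside her 185 nm, and RV = Σpᵢ(dᵢ − m)²/m² goes beside 0.16. I expect roughly 150–185 nm and an RV within about 0.05 of PDI. I'll report every aliquot with weightings labelled and judge both widths together. So far, her PDI doesn't support “uniform”.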